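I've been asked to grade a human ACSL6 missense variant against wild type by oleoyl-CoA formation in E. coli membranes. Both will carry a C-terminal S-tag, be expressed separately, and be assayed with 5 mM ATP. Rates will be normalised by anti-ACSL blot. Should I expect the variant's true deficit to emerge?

Unequal expression would worry most people, but the blot accounts for it. What bothers me is stacking two alterations on one protein. An attachment can change how a protein works, and needn't affect mutant and control equally. In fission yeast, tagging a wall-building enzyme partly rescues a division mutant while normal cells have nothing to rescue, so the gap shrinks.

Here the shared attachment is on the domain that closes the catalytic site. Both rates may be low, and their ratio could err either way, misgrading the variant.

A C-terminal tag can cut ACSL6 activity per enzyme about tenfold relative to an N-terminal tag, probably by impeding closure. Not every lab finds a penalty, so I'll test it. I'll rebuild both with N-terminal His6 and native C-termini, run the original and untagged pairs alongside, and take the deficit from the untagged pair if they disagree.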